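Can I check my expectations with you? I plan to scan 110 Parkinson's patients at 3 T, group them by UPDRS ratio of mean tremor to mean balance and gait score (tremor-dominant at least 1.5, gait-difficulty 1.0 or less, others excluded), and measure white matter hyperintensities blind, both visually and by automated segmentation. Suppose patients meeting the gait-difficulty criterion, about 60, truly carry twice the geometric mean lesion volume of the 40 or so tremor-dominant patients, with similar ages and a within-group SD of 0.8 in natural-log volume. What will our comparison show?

If I imagine this study missing the difference despite sound blinding and agreement between methods, I would look first at the grouping, which neither safeguard tests. A ratio can put patients with mixed symptoms on either side, and a small denominator makes it unstable. Could that dilute the contrast? It could if the twofold difference belonged to some pure underlying subtypes. But you have specified it for the patients who actually meet these criteria, so any mixing is already included. The cutoffs do not overlap, and the intermediate patients are excluded.

I would next look for an error shared by both readouts, such as small lesions being missed on the images. Missing the same proportion in both groups leaves the ratio unchanged, while random error widens the spread. To bring the expected result down to borderline significance, the SD would have to rise from 0.8 to about 1.7. That is far beyond plausible segmentation error at 3 T.

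That leaves me with the arithmetic. A doubling is 0.69 in natural-log units, and the standard error is 0.8 times the square root of (1/60 + 1/40), or about 0.16. The expected t is about 4.2, giving roughly 99% power at a two-sided 5% level.

I therefore expect a clearly higher burden in the gait-difficulty group, with a geometric mean ratio near 2, a 95% confidence interval of roughly 1.45 to 2.8 around that estimate, and p probably below 0.001. Visual ratings should agree in direction, though less sharply because the scales are coarse.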